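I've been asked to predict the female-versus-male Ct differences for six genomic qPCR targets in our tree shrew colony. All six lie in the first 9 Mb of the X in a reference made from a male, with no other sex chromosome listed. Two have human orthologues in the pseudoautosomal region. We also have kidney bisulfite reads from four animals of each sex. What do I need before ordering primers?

Ordinarily I'd borrow the human boundary and predict equal Cts or females one cycle earlier. But that male's Y may have been assembled into his X, megabases at a time, so females could lack a target altogether.

I'll plot our bisulfite depth in windows, scaled to each animal's autosomes, with empty sites retained. Where females have double the male depth, I predict one cycle earlier, and where depths match, equal Cts. Under about 30% suggests Y and no specific female product, which I'll verify by PCR in both sexes. Exceeding 30% doesn't rule Y out.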